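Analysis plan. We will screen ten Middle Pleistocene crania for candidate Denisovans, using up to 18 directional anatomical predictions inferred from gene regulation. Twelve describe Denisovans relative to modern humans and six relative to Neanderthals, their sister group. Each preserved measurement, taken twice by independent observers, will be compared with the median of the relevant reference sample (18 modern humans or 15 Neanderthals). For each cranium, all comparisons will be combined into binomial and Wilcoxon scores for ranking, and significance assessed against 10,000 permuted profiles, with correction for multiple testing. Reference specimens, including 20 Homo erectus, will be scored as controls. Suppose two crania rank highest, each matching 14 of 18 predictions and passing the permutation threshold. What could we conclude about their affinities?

Let's follow the signal from gene regulation to the score. We start with predicted directions, so magnitude is already lost. We then compare each measurement with a median, and any skull on the predicted side earns a match, whatever its ancestry. Twelve comparisons use modern humans, and features such as a low vault or large face separate most archaic Homo from us. Only six ask whether a skull differs from Neanderthals in the Denisovan direction.

When we pool them, we lose track of which set supplied the matches. How much could that matter? Suppose, roughly, that a non-Denisovan archaic skull matches ten or eleven of the twelve, plus three of the six by chance. We get 13 or 14 with no Denisovan signal, enough to explain our result. Indeed, 14 could include just two Neanderthal-relative matches.

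Next we permute. Shuffled profiles do not represent other archaic humans, and shuffling traits separately also discards their correlations, so one large, broad skull can count as several independent successes. Duplicate measurements and multiple-testing correction fix neither problem. Our controls can expose it, but only if we judge candidates against their scores. Low Homo erectus scores alone would still leave Neanderthal relatives unexcluded.

So we could conclude that these two crania fit the pooled profile better than shuffled profiles do, probably largely through shared archaic or Neanderthal-like anatomy. We could not conclude that they are specifically Denisovan. We should report the twelve and six separately, account for size and correlation, and ask whether the candidates exceed both Neanderthals (each scored with itself left out of the median) and Homo erectus on the same six traits. That would make them stronger candidates, with proteins or DNA needed for confirmation.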